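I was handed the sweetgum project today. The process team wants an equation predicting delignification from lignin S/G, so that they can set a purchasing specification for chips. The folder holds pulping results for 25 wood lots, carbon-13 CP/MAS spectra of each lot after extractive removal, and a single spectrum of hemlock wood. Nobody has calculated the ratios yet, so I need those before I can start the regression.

I should get the ratios by constrained fitting, fixing positions, widths and shapes on one representative lot and freeing only amplitudes thereafter. S/G is then the 153 ppm area over the summed 148.5 and 146.5 ppm areas.

Subtracting hemlock would be quicker, but its 153 ppm shoulder probably eats into real S. I would get roughly the right order with values about halved and squeezed together, making my slope too steep and my specification wrong. Reports from different labs conflict, so I'll check high and low lots by HSQC before sending the equation.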